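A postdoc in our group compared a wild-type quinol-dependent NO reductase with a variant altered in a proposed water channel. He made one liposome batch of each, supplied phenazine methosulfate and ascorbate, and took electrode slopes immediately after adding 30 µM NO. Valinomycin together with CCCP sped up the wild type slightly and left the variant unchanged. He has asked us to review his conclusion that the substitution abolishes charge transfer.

A rate measured after adding ionophores reflects both relief from the opposing gradient and any direct action on the enzyme. Only the first reports on charge transfer. Valinomycin can remove something like a third of a quinol-dependent reductase's activity, enough to make a real 1.5-fold stimulation vanish. That estimate rests on a single enzyme, so he needs his own values before interpreting either batch.

First, he should assay both proteins in detergent, where gradients cannot develop. Each needs solvent, valinomycin, CCCP and the pair, at working concentrations with his donor. The treated rate divided by the solvent rate gives the factor f.

Second, he should uncouple fresh liposomes using only a protonophore whose f is close to 1, trying 10 µM CCCP first. Dividing his old ratios by f would be a rough guide at best, since partitioning into micelles differs from partitioning into bilayers.

Third, he should follow separate coupled and uncoupled reactions to exhaustion. NO above about 20 µM can suppress the uncoupled rate in particular, so his early slopes may understate the effect. He should find the optimum, usually near 5–10 µM, and calculate the respiratory control ratio there as RCR = uncoupled rate / coupled rate, at identical NO concentrations.

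Fourth, he should exclude a donor-made gradient by repeating with menadione/dithiothreitol and confirming that a non-electrogenic cytochrome c-dependent reductase is not stimulated under matching conditions.

Fifth, he should include an aa3-type oxidase in each reconstitution and compare RCR for NO / RCR for oxygen. Although the enzymes generally sit in different vesicles, this exposes a leaky batch posing as a defective variant.

A controlled, repeatable RCR around 2 would support electrogenicity, but would not prove pumping or identify his channel as the proton path. Should the variant remain near 1, he needs a direct voltage measurement, because the substitution may have made a gradient-insensitive step rate-limiting.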